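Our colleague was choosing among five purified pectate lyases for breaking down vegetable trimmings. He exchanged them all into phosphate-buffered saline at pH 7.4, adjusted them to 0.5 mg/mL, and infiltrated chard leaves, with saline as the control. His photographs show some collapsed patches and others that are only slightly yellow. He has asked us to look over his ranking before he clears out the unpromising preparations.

Using one buffer throughout is the customary way to be fair, but it penalizes any enzyme whose optimum lies elsewhere. A lyase that merely yellows chard near neutrality might macerate it in acid or alkali. Phosphate also precipitates the calcium these enzymes need.

He should keep every tube and measure activity against pH. Overlapping 50 mM acetate, MES, Tris and glycine buffers will span pH 3.8 to 10. With 0.2% polygalacturonate and 0.1 mM calcium chloride present, the steepest blank-corrected rise at 235 nm marks the optimum.

Next he should dialyze each preparation at its best tolerated pH, spin it, confirm concentration and activity, and repeat the infiltration at equal protein and calcium. The single saline control must give way to each enzyme's own dialysate and an inactivated sample. He should score softening apart from dry necrosis, from five hours through day seven, and state the pH with each rank.

Support for this advice is limited and mostly visual, so a parallel set in a shared, phosphate-free buffer is worth including.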